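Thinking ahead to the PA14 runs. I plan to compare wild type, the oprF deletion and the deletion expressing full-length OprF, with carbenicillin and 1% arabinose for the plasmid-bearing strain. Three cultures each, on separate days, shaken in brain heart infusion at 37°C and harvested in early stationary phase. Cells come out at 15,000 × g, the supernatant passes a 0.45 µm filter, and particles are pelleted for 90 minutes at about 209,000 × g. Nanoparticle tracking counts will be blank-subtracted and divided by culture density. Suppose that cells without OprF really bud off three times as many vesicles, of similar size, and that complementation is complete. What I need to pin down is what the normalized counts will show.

The final number is the count of particles released, recovered and detected per unit of culture density, so a threefold difference survives unless some step treats the strains differently.

At the source, cells lacking OprF have a less securely anchored outer membrane, and lysis could add fragments that filter, pellet and scatter light like vesicles. To turn threefold into fourfold, debris would have to equal the entire wild-type vesicle yield. That is possible with substantial lysis, but the mutant's fragility is most pronounced at low osmolarity. Brain heart infusion is rich and salted, and harvesting in early stationary phase limits cell death. Some inflation is plausible, but it is unlikely to dominate.

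Carbenicillin could stimulate release in the complemented strain alone, since it acts on the cell wall. However, the plasmid's β-lactamase protects those cells and depletes the drug during growth, so a large effect is unlikely. An empty-vector deletion strain under the same additions would confirm that the rescue comes from OprF.

During recovery, the first spin removes cells and aggregates, the filter retains some large or adsorbed vesicles, and ultracentrifugation collects most of the remainder. Resuspension loses some more, and tracking misses the smallest. Because the vesicles are similar in size, these losses should be similar fractions in each strain and largely cancel. A medium blank processed the same way accounts for broth particles. Any remaining nonvesicular background would compress the ratio somewhat, while dividing by density corrects for modest growth differences.

The normalized counts should therefore be roughly three times wild type for the deletion and close to wild type for the complemented strain. Absolute counts will underestimate the vesicles released, but the relative comparison should hold.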